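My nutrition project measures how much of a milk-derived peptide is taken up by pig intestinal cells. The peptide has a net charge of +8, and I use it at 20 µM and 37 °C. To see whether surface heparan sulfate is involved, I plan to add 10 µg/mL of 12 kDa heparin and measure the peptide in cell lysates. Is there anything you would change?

Use several heparin doses. Yours gives 10/12 = 0.83 µM chains, or 24 peptides per chain, while charge suggests room for about seven (55/8). With peptide in surplus, long chains can increase uptake severalfold, probably because cells endocytose the resulting aggregates. They can also decrease it, and only measurement will tell you which. Run 0, 3, 10, 35, 110 and 220 µg/mL, reading competition from the top two, where sites exceed peptide at least threefold. A rise caused by aggregates should become inhibition at 4 °C and disappear with short heparin fragments.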